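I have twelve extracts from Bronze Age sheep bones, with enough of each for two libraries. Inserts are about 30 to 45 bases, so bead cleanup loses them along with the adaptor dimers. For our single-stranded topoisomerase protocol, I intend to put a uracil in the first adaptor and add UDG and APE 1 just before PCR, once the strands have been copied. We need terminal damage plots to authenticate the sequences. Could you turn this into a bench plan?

Swap that uracil for a dSpacer and drop the digestion. This stable abasic analogue holds dimers down without exposing your sheep DNA to UDG. In your proposed order, the copy still lacks its second adaptor when the damaged original is cut. That can flatten the 3′ C-to-T curve, with no warning from yield, mapping or the 5′ curve.

1. Buy the modified adaptor short, 5′-phosphorylated and HPLC-purified. Unphosphorylated contaminants probably feed dimer formation.
2. Begin with your richest extract, a dilution series of it and a blank. Suppression is weaker than digestion at very low input, so find where dimers emerge. The blank also checks that you can do without APE 1.
3. Ligate, copy with Taq, attach the second adaptor and purify.
4. Give the PCR mix five minutes at 72°C before any denaturation, then cycle with a polymerase that reads through uracil.
5. Sequence lightly and plot each end separately.

This advice rests on few samples, so commit the remaining extracts only once you see C-to-T rising at both ends.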